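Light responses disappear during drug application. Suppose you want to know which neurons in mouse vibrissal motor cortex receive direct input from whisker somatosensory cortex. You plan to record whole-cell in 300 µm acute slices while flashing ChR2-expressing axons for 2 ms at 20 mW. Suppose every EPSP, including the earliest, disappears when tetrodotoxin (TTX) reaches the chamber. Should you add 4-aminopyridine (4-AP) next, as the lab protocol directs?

Assessment: The question of leaving out 4-AP arises in the motor cortex of living mice. There, some EPSPs driven by 20 mW photostimulation persist under 1 mM topical TTX, possibly with no need for a second drug. Your recordings are in slices, where TTX alone is expected to suppress light-evoked release even at direct synapses. Matching the light power doesn't change the advice, and the loss so far tells you nothing about connectivity.

Action:

1. Keep TTX in the bath at its usual slice concentration, typically 1 µM.
2. Add 100 µM 4-AP and allow it to equilibrate. Blocking potassium channels helps ChR2 depolarize the terminals enough to release transmitter without sodium spikes.
3. Inject depolarizing current to confirm that action potentials remain blocked.
4. Repeat the original flashes and average several sweeps.

Interpretation: A synaptic response that reappears under these conditions is evidence of monosynaptic input, since local neurons can no longer relay it by firing. Follow the lab protocol and score connections with both drugs present.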